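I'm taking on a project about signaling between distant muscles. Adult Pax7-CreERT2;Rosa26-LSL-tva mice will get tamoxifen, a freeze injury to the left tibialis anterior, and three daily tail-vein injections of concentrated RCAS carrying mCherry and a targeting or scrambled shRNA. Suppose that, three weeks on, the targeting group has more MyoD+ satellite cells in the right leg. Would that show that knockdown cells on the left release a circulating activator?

The inference relies on a tool's preference to confine a treatment that goes everywhere. Less favored targets can still be hit, especially with repeated exposure, and a direct effect then passes for a remote one. We're assuming that RCAS takes hold only among dividing cells on the left. But the right leg has the same receptor and shares the circulation, so I could invent a hormone to explain a local knockdown.

This very regimen can transduce enough satellite cells in uninjured muscle to reveal loss of quiescence. Findings vary among laboratories, so I need to see whether it happens here.

I'll add wholly uninjured mice for each hairpin, dosed from three days after tamoxifen, plus TVA-negative mice for background, and count mCherry+ cells among Pax7+ cells. At three weeks, scrambled-labeled single cells should be over 95% Pax7+ and under 5% MyoD+. If the targeting hairpin raises MyoD in labeled cells and the ratio of labeled fibers to labeled single cells in those mice, I can't credit the right leg's response to the injured left.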